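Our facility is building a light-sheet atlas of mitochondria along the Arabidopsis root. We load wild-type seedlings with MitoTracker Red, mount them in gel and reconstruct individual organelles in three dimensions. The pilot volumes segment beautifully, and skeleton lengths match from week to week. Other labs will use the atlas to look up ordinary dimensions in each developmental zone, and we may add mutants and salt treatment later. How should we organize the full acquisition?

Acquire the atlas from unstained seedlings that stably express a mitochondrial fluorescent protein. Compared with such markers, MitoTracker Red can make Arabidopsis mitochondria appear enlarged and elongated. A light sheet will faithfully reconstruct an organelle that staining has lengthened, and it will do so every week.

A bright matrix marker is a good first choice. Repeat the key zones with an outer membrane marker, since either protein could influence morphology, and introduce your reporter into future mutants by crossing.

Should any part of the project require dye, validate it first. Little evidence exists on this effect, and none of it gives you a dependable correction or harmless dose for your setup.

1. Assign reporter siblings to dye or a mock solution. Give them the same solvent, loading time, washes and time in the mount.

2. Reconstruct both sets from the protein signal with one fixed pipeline. Reduce each seedling to its median length in a given zone, then average those medians to get S for stained and M for mock.

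3. Compute 100 × (S / M − 1) and its confidence interval, treating seedlings as the replicates. Values above zero suggest physical lengthening.

4. Within stained roots, compare dye surfaces with reporter surfaces. Oversized dye surfaces suggest a labeling or optical artifact. Even perfect overlap leaves open that both channels show a lengthened organelle.

5. Where bias appears, lower the concentration, shorten loading and retest until the interval rules out errors that would matter to atlas users.

Throughout, compare the same cell layers under the same lighting history. Follow up odd forms with electron microscopy on dye-free roots, bearing in mind that sectioning makes long organelles look shorter.

Archive the pilot as stained measurements that may exceed native dimensions. Identically stained roots could still reveal a pronounced salt response, but take the published effect size from reporter plants.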